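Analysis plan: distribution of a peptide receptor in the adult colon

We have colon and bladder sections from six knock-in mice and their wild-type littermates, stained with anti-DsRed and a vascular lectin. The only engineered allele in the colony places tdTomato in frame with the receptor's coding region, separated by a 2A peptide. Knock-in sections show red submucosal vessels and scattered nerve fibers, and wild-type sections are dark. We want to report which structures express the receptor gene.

We will interpret the red vessels as evidence of receptor gene expression. Vessel labeling in these organs is suspect when it comes from Ai65F, a stop-cassette reporter with its own promoter that can make tdTomato there without Flp. Our mice have no such cassette. Their tdTomato is translated from the receptor's own transcript, so there is no separate reporter to leak and no reporter-only group to breed.

The analysis will follow the usual course.

1. We will set a detection threshold for each organ from the wild-type sections, using identical exposure to account for autofluorescence and nonspecific staining.

2. We will outline vessels in the lectin channel while the red channel is hidden.

3. We will divide red vessel profiles by all vessel profiles for each mouse and organ, and score nerve fibers separately.

4. We will summarize these values with the mouse as the unit of replication.

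Signal above threshold will be reported as current or recent expression, allowing for the time that tdTomato protein persists.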